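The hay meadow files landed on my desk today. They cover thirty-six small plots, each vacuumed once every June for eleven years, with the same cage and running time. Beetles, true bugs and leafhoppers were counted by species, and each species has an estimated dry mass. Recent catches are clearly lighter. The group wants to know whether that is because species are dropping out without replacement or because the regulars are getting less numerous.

Two random halves of one catch come from the same community on the same day, so whatever separates them is sampling noise. That gives me a baseline despite having only one bag per plot each June.

My first thought was to mix two years and deal the insects back out to their original totals. But if every species had dropped by a quarter, the shuffled catches would drop by a quarter too, and I would subtract the very decline I am meant to explain.

So I'll split each bag. With N insects, I draw k from a Poisson distribution with mean N/2, trying again if either side would be empty. I pick k insects without replacement for A, leaving the others as B. Species seen only in the first half give the loss, as negative biomass. Those seen only in the second give the gain, and the rest of the difference goes to shared species. Running both directions gives my lag-zero controls.

I must keep these same halves when comparing years, A to A and B to B. Whole bags miss fewer species and wouldn't match my controls. All results will be per half-sample.

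I'll start comparisons from each of the first five years, keeping lags with two or more year pairs. Each component gets regressed on lag, controls included, with plot, starting year and comparison year as random effects. Heavy-tailed residuals would call for sign(x)√|x|. To avoid counting bags repeatedly, I'll fit 1,000 random subsets in which no plot-year recurs, then take the median and the 2.5th and 97.5th percentiles. Losses deepening from lag zero while gains stay flat would point to unreplaced species. A falling shared component would point to the regulars.

Afterwards I'll try dropping the controls, shifting the starting window, and excluding species found in under 10% or 30% of plots. I'll also plot controls and coverage, about 1 − singletons/N, by calendar year, since thinner catches change the noise.

Support for treating halves as field replicates is narrow, and clumping could make them too alike, so any duplicate bags are worth comparing. I can't correct for weather this way, and I won't call uncaught species extinct.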